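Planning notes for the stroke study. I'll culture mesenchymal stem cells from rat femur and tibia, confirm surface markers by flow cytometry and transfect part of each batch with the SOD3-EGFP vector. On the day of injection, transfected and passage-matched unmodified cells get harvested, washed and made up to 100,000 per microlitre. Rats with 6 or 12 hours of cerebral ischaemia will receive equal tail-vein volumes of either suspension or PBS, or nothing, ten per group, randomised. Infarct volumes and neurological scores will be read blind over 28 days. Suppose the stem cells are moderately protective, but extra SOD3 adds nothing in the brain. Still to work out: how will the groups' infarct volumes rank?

Your two cell suspensions share their source, passage, harvest and vehicle, so any difference without an SOD3 benefit would have to come from transfection. The delivery step, plasmid DNA and EGFP can all stress stem cells, killing some and slowing growth. However, you wash and set the concentration on injection day, so earlier losses reduce your yield without reducing the dose, and most residual reagent and floating dead cells are removed. Damaged cells could still be counted, but as a rough illustration, 10% fewer functional cells would turn a 30% infarct reduction into 27%, even with a proportional dose response. You wouldn't resolve that with ten rats per group. A visible gap would need something like half the potency to be lost, which is unlikely if the cells have good viability at counting.

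PBS and handling also deserve a thought. Cells left in PBS gradually clump and lose viability, and many lodge in the lungs after tail-vein injection, but both suspensions face this, and your assumed protection already includes it. A small PBS bolus and brief restraint should change neither blood dilution nor stress enough to alter the infarct.

I would expect SOD3-transfected and unmodified cells to give similar, moderately smaller infarcts, with PBS and untreated rats sharing the larger volumes. Any ordering within either pair should be noise. That ranking should hold at each ischaemia duration, although the 12-hour infarcts will probably be as large or larger, with less tissue left to rescue.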